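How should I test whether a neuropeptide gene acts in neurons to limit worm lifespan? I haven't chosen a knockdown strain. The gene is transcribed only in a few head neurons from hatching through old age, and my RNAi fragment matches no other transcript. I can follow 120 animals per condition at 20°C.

Silencing related genes would be the usual fear, but your unique fragment addresses that.

The natural choice is a *sid-1* mutant rescued by *rab-3p::sid-1*, which means trusting one promoter for a lifetime. Such transgenes can express in intestine from about adult day 5, ordinarily making a lifespan effect ambiguous between gut and neurons. For that confusion to arise, however, the gut must contain the transcript. Yours is absent there at every age, so an RNAi-sensitive intestine has nothing to silence.

Go ahead with that strain. Feed target RNAi and empty vector in parallel, include the unrescued mutant, confirm knockdown as usual, and run three independent survival assays. You can assign a reproducible extension to neurons.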